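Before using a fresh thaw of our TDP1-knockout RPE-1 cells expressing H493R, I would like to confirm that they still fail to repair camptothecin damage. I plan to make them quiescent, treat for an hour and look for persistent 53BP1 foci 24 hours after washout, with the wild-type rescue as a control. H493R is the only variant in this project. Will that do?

Yes. I would ask for neutral comets if you were ranking variants or trusting foci that had cleared, since H263A looks only slightly impaired by foci yet does badly in physical assays. You are confirming persistence in H493R, and in these quiescent cells after camptothecin, foci and comets agree that it stays unrepaired.

Treat both lines together, fix untreated, washout and 24-hour coverslips, and count them blind. If foci remain in H493R while the wild-type rescue clears them, accept the thaw and start your project.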